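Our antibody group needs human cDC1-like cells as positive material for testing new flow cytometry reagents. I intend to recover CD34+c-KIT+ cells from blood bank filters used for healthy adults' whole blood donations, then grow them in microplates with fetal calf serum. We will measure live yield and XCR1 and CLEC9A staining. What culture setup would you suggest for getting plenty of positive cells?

Seed your progenitors directly onto a 3:1 mix of human marrow mesenchymal stromal cells (MSCs, 16 Gy) and OP9-hDLL1 (30 Gy). The customary feeder-free step won't expand them, and choosing MSCs over parental OP9 gives about a tenfold larger live harvest, with a greater share staining positive. Culture for two to three weeks in 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF, replacing half weekly. The advantage isn't consistent among labs, so include donor-matched OP9/OP9-hDLL1 wells, and commit to MSCs if they clearly outperform those.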